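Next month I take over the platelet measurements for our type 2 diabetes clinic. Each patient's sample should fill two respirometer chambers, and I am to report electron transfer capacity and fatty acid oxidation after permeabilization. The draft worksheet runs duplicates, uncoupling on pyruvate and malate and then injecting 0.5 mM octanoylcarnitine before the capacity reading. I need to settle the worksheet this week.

That last injection has to move. Uncoupled human platelets may respire more slowly after octanoylcarnitine, and I could end up blaming diabetes for a low capacity that came from my protocol. I will omit it from chamber A and report the uncoupled rate as capacity on pyruvate and malate. Chamber B will stay coupled and receive 1 mM ADP, 0.1 mM malate, 0.5 mM octanoylcarnitine and 10 µM cytochrome c. For fatty acid oxidation, I will enter its final flux minus its low-malate flux.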